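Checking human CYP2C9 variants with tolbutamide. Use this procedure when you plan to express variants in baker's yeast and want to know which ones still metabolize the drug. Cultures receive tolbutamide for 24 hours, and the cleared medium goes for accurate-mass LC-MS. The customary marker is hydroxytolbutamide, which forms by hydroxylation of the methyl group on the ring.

1. **Put carboxytolbutamide on the target list.** Extract [M+H]+ 301.085 for this acid, 287.106 for the alcohol and 285.090 for the aldehyde. The customary marker is a primary alcohol. Grass CYP81s fed pinoxaden in yeast for a day give acid with none of the expected alcohol detectable in the medium. Should tolbutamide follow suit, a functional variant would look dead.

2. **Sample at roughly 3 and 24 hours.** Include wild-type CYP2C9 and empty vector. This is a different enzyme family and substrate, so let these samples tell you which products accumulate.

3. **Credit the acid even when it appears alone.** It demonstrates turnover if it depends on the P450 and matches a standard.

4. **Prepare microsomes from every negative strain.** Each format misses some activities seen in the other, and turnover of an easier drug does not rule that out. Equalize the doses if the results conflict.

5. **Assign the result.** Record a variant as inactive toward tolbutamide only when both preparations lack both the alcohol and the acid.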